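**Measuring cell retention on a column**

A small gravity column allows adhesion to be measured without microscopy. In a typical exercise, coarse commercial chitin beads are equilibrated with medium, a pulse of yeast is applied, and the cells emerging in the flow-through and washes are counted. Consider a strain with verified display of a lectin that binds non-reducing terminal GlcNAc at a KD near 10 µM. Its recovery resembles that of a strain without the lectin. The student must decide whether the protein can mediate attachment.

Specific retention arises when a passing cell forms several bonds before the liquid carries it away. For this lectin, every bond requires an exposed chain end. Untreated chitin may present so few that functional cells pass straight through, and lengthening the bed does not bring those ends closer together.

The packing should therefore be partially digested with chitinase. Reserve an untreated portion and expose the remainder to mixed endo- and exochitinases, whose internal cuts supply new ends. A provisional range is 0.1–1 mg/mL at 25 °C and pH 6, with samples taken after 15, 60 and 240 minutes. Flush out the released GlcNAc and diacetylchitobiose, which would act as eluents.

Pack equal beds of treated and untreated material, and run each strain through a fresh bed of each. Calculate retention as 1 − (cells recovered/cells loaded). Adopt the gentlest treatment giving lectin-dependent retention without bead damage. The control strain reveals physical trapping, although clumps can also lodge, so inspect the input suspensions.

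Column use is an extrapolation from brief tube assays. Confirm specificity by checking that free GlcNAc reduces retention.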